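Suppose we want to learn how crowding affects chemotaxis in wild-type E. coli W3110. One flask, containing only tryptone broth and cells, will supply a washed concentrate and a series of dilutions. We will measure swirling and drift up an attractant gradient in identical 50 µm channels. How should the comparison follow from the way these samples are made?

The measured motion depends on volume fraction, channel height, cell length and adhesion. Cephalexin elongation can raise clumping along with length, which is why length comparisons start with cells lacking Antigen 43 (Δflu).

Here, one drug-free flask supplies everything, so there is no treatment to alter length or stickiness. Height is fixed too. That leaves volume fraction, φ = nv, where n is cells per unit volume and v is mean cell volume.

Untreated Δflu resembles its parent in both swirling and chemotaxis, so switching gains nothing. Keep the wild type and plot both measurements against φ.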